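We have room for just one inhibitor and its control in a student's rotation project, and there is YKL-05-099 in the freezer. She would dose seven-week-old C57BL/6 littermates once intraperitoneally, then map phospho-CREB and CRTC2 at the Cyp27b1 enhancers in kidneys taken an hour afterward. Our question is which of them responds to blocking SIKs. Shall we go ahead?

Buy SK-124, and give 40 mg/kg in 15% hydroxypropyl-β-cyclodextrin against that vehicle alone. Your freezer compound elevates parathyroid hormone (PTH), which is probably behind its severalfold phospho-CREB response, so she could mistake hormone signaling for SIK inhibition. With SK-124, expect CRTC2 recruitment while PTH and phospho-CREB hold steady. Since labs don't all agree, have her assay PTH in both groups at 0.5, 1 and 3 hours, using extra mice for the last sample. She should credit SIK blockade only with what changes while the hormone stays level.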